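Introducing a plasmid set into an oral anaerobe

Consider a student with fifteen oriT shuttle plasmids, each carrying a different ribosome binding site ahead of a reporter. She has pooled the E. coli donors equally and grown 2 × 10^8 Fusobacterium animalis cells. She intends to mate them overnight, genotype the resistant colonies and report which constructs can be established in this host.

A quick attempt would wrongly label missing constructs as incompatible. At 10^-8 to 10^-7 transfers per untreated recipient, she can expect just 2 to 20 colonies. Recovering k constructs with 95% probability takes k × ln(20k), here 86, which requires roughly one to nine billion recipients.

She should also incubate the recipients in 12% (vol/vol) ethanol for 15 minutes and wash them before they meet the donor. A gain near fourfold is plausible, whereas warming to 42°C has no established benefit. Because the evidence is slender, replicate untreated matings should confirm that total colony yield rises.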